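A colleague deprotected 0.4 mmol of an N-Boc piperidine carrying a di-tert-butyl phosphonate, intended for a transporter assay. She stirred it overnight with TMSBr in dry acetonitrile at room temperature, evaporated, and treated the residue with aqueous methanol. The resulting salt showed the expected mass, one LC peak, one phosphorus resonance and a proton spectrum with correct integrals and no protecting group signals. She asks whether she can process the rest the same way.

Her procedure is suitable. The concern with one-pot TMSBr deprotection of Boc amines arises when the phosphonate is an ethyl ester. Cleavage then releases ethyl bromide, which can alkylate the freed nitrogen even at room temperature without added base. That is the circumstance in which 3-mercaptopropyl silica and triethylamine are worth including together.

Her starting material is the di-tert-butyl ester, so no ethyl bromide forms. Its protecting groups depart as tert-butyl bromide or isobutene, and neither should appreciably alkylate a piperidine under these conditions. The tertiary bromide is too hindered for the direct displacement that ethyl bromide undergoes. Adding the silica and base would consume reagent, risk losing product on the solid and introduce salts that she would have to remove.

She should go ahead with the remaining material using TMSBr alone, allowing the evolved gas to escape through a nitrogen bubbler. After confirming completion by LC-MS, she can evaporate, treat with aqueous methanol and dry the salt as before. Her usual spectra and purity check are appropriate for the new batch.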